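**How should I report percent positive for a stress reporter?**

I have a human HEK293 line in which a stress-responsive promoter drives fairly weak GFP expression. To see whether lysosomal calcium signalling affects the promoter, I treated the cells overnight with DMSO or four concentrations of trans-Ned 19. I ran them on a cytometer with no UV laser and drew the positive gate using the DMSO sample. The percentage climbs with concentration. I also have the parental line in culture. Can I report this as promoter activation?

**Best answer**

The GFP detector records light from anything in the cell that emits there, and that can include trans-Ned 19, even without a UV laser. More drug can therefore push more negative cells over your DMSO gate, producing a repeatable dose curve without any promoter activation. Weak reporters are especially vulnerable, so your increase is unresolved for now.

Repeat the titration with the parental line alongside, matching concentrations, exposure time, washes and instrument settings. At each concentration, including DMSO alone, put the cutoff at the 99.5th percentile of the parental cells. Use it only for reporter cells given that concentration. For intensity, subtract the corresponding parental median on a linear scale.

As a check, find the fraction f of treated parental cells above the DMSO cutoff. Then (observed − f)/(1 − f) should roughly match your new positive fraction, provided real positives clear the gate.

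This background has been described by only one laboratory, so let your parental tubes decide. If they do not shift at any dose, one gate is enough.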